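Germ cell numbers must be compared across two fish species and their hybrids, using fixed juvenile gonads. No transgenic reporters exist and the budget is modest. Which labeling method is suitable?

I would use immunostaining for Vasa (Ddx4) on paraffin sections, with a nuclear counterstain. Vasa is a conserved germline marker, and chromogenic detection needs only an ordinary microscope. Choose a polyclonal antibody with published use in related fish, and test it first on both parents and the hybrids, because unequal binding can look like germ cell loss.

Cut 5 µm sections, retrieve in citrate at pH 6 for 20 minutes at about 95°C, quench peroxidase and block. Try the primary at 1:200, 1:500 and 1:1,000 overnight at 4°C, then detect with an HRP secondary, DAB and hematoxylin. Include adult gonad and a control without primary.

Count nuclei surrounded by stained cytoplasm in about ten evenly spaced sections through each gonad, blind to group, starting with six to ten fish per group and sex. Match developmental stages and scale counts to gonad volume, since density alone misleads when hybrid gonads are small. If nuclear sizes differ, use adjacent section pairs and count only nuclei appearing in one but not the other.

If no antibody works in both species, use chromogenic in situ hybridization against a conserved region of vasa, provided the RNA is preserved. Hematoxylin and eosin is the cheapest fallback and suits Bouin's-fixed tissue, though isolated early germ cells are easier to miss.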